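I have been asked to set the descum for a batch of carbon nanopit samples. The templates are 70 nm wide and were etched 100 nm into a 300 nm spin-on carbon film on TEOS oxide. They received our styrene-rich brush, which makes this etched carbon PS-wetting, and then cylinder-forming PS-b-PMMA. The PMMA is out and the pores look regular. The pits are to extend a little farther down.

Do I need to budget for a thick PS plug? That arises when PS-wetting walls meet a PMMA-wetting floor, as oxide can be even after this brush. The floor gathers PMMA, and the attached PS piles up beneath the cylinder. But these templates stop 200 nm above the oxide. Their floors and walls are the same PS-wetting carbon, so nothing draws a PMMA layer down. I will use our usual short oxygen descum for the brush and any thin residue, etch the pits, and make the routine depth and diameter checks.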